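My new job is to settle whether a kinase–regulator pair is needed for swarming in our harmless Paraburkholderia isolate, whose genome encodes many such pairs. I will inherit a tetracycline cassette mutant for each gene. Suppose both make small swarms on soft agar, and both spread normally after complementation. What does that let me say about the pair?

Ordinarily I would call the pair required, but each mutant may retain an unpartnered protein, and rescue reverses that along with the lost function. In a related Burkholderia, one pair's single cassette mutants swarm poorly while the double swarms vigorously. Mine might behave likewise, so I'll disrupt both genes and plate two independent isolates beside both singles and the parent. If the double fails to swarm properly and restoring both genes rescues it, I'll call the system required. If it matches the parent, I'll call it dispensable on this agar.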